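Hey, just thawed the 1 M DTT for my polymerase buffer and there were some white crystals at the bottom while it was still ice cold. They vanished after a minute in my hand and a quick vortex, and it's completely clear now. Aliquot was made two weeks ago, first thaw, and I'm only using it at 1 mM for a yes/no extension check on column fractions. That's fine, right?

Yes, that's fine, so go ahead and use it. At 1 M, DTT can come out of solution during freezing and take a moment to redissolve. Since it's now completely clear and mixed, the concentration is back where it should be. Two weeks frozen with a single thaw is no concern, as these stocks generally keep for many months at −20 °C, and a yes/no extension check won't depend on having exactly 1 mM anyway.

For today's buffer:

- Add 1 µL of stock per mL for 1 mM. If you're only making a small reaction mix, a tenfold dilution in water is easier to pipette accurately.
- Add it on the day you use the buffer, because dilute DTT gradually oxidizes in air, particularly at pH 8 and above.
- Refreeze the remainder tightly capped. A few more thaws are fine for this purpose, and if the crystals come back, just warm and vortex again before pipetting.

When you run the fractions, include a lane with the column load as a positive control and one with no enzyme. If they came off a salt gradient, keep each fraction to about a tenth of the reaction volume so that the salt doesn't hide activity in the later ones.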